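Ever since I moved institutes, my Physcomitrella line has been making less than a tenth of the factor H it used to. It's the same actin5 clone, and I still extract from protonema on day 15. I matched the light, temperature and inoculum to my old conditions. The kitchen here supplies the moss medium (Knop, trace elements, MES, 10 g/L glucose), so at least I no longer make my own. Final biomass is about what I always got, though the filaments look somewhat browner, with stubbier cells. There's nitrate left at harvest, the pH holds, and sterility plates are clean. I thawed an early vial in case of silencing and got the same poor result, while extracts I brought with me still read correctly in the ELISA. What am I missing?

My best bet is the glucose in the kitchen's medium. Standard Knop has none, and 10 g/L can eliminate most of an actin5-driven product by day 15 while leaving biomass unchanged. The early vial and old extracts argue against silencing and assay failure, while brown, stubby filaments are typical of caulonema induced by sugar. Ask for the actual preparation sheet and compare it with your old notes.

1. Glucose itself is the likeliest cause, especially if your old recipe had less or none. Moss in the light doesn't need it, so switch to sugar-free Knop with trace elements and MES. Why the product falls is unclear, so confirm it for your line as below.

2. The glucose may also be autoclaved in the medium. Heating it with phosphate and metals produces reactive breakdown products that can stress cells, especially after long cycles. A straw tint is a clue, though colourless medium doesn't clear it. Adding filter-sterilised glucose after cooling avoids this, but not the effect of sugar itself.

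3. The trace elements or water may differ. Excess copper or another metal could stress the tissue, so check stock dilutions and salt hydrates, and remake them in ultrapure water.

To separate these, split one sugar-free inoculum into duplicate flasks of kitchen medium and three homemade versions: no glucose, 10 g/L filtered glucose and 10 g/L glucose autoclaved in the medium on the kitchen's cycle. Measure factor H per gram on days 7, 11 and 15. Don't stop early, since sugar cultures can still read normally at one week. If only sugar-free medium works, it is the glucose itself. If filtered glucose works and autoclaved doesn't, heating is the cause, and if all three work, suspect the kitchen's stocks or water.

Meanwhile, spike an old extract into a fresh homogenate and check recovery, since phenolics or proteases in brown tissue can cost you protein during extraction. If recovery is poor, extract cold with PVPP and fresh protease inhibitors.

Should every medium fail, measure transcript levels and compare lamp spectrum and flask closures with your old setup.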